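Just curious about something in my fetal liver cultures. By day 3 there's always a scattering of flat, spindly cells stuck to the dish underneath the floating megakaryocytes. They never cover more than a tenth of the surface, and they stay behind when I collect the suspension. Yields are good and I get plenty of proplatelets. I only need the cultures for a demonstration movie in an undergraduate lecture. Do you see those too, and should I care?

Those cells are a normal feature of fetal liver cultures, and you needn't do anything about them. They are most likely fibroblast-like stromal cells, probably with some macrophages, which come along when you dissociate the liver and attach readily in serum. With so little coverage, good yields and plenty of proplatelets, I would keep your protocol exactly as it is.

Your effort is better spent on the movie:

1. Collect the floating cells just before proplatelet formation usually takes off, typically late on day 3 or on day 4. If small cells clutter the view, let the suspension settle through a 1.5%/3% BSA step gradient for about 30 minutes and keep the bottom fraction.

2. Plate sparsely in your usual medium, ideally in a glass-bottomed dish, so that each cell has room to extend. Allow about 30 minutes on the warmed stage to reduce focus drift.

3. Keep the dish humidified at 37°C with 5% CO2. If the microscope has no gas supply, use a medium buffered for room air.

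4. Use phase contrast or DIC at 20x with low light, taking a frame every 2 minutes for 8 to 12 hours. Ten hours gives you a 20 second clip at 15 frames per second.

5. Choose large cells that are just starting to push out blunt protrusions, and record several fields if you can, since not every cell will perform.

Add a scale bar and a clock, and play the clip twice in the lecture so that students know what to watch for the second time.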